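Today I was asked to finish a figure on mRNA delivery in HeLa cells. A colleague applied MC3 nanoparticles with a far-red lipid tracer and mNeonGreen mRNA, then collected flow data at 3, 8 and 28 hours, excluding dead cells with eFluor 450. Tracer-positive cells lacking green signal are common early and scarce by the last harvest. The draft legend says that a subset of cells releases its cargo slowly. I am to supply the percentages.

That legend assumes the early dark cells later turned green. They could also have died and disappeared. MC3 particles can leave cells damaged within a couple of hours, with ordinary tracer levels, reduced forward scatter and hardly any reporter. I can't trust eFluor 450 to remove them, since it may catch only about half. Other dilutions might do better, which I can check directly.

So the job needs three things.

First, and most important, I'll locate the tracer-positive, green-negative singlets on the scatter plot at each harvest, drawing separate gates for the main cloud and any low-forward-scatter cloud.

Second, I need fresh treated wells, left unfixed, to compare our dye against propidium iodide plus Annexin V in calcium-containing buffer. That pair should reveal practically all of the damaged group. Only main-cloud cells negative for both will count as alive.

Third, I want absolute counts throughout, because losing dark cells raises the green percentage without any cell catching up.

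The figure will show frequency, tracer and reporter for both populations. Slow release remains a candidate only for dark cells that pass the health checks.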